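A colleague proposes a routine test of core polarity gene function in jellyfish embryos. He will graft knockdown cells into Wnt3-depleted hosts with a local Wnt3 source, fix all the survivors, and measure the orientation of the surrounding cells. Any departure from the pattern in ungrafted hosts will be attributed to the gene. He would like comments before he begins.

A protruding, badly integrated graft can act as an aboral pole, reorienting host cells with no candidate gene knocked down. Expect this in very roughly one graft in three, so pooling survivors risks a false attribution. Losing Strabismus or Flamingo looks different: only aboral neighbours reverse, and they do so only away from the Wnt source.

The plan needs control grafts identical except for the knockdown. He should inspect side views of uncompressed embryos before measuring orientation, set protruding grafts aside, and draw his conclusion from flush ones distant from the source.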